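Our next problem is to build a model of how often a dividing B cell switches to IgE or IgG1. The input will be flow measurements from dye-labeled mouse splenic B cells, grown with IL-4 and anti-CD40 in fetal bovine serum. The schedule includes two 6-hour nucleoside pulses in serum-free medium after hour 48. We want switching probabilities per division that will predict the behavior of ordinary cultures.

A quick fit would underpredict IgE in ordinary cultures, and its sensible IgG1 estimate would reassure you falsely. Those two pulses interrupt the glucocorticoid activity that serum provides, reducing IgE switching while largely sparing IgG1. Your model would treat that loss as a property of the cells.

Fix this at the bench. Put 2% B-27 into every pulse for every sample. Where protein is ruled out, 100 ng/mL corticosterone or dexamethasone restores switching, though not necessarily to the serum level. Our model needs that level, so we choose B-27.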